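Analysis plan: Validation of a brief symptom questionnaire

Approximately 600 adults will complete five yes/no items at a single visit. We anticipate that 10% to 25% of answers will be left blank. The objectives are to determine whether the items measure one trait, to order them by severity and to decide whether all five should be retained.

The primary analysis will fit a Rasch model to observed responses by marginal maximum likelihood, with fit assessed by Q1 and scalability H calculated pairwise. We will not substitute most probable responses. Such substitution removes variation the model expects, survives refitting and can make false rejection common even under completely random nonresponse.

Any completed dataset will use Bernoulli draws with p = 1/(1 + exp(δ − θ)), where δ is item difficulty and θ the trait estimate. Participants answering fewer than three items will be retained without imputation. Reported difficulties will come from the primary analysis.

Because the primary test may reject slightly too often, complete cases will provide a secondary check of fit only.

Evidence for this approach covers few designs. Before removing an item, we will therefore simulate from the fitted model, impose our missingness rates both randomly and preferentially at low trait levels, and repeat all analyses. Rejection rate, H, reliability, latent variance and difficulty spread will be compared with their values before deletion.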